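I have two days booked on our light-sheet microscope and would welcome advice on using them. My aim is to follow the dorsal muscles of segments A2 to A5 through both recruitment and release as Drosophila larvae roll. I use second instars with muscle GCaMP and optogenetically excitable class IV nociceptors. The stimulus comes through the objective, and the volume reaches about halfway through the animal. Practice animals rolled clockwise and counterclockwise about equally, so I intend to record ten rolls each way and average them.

Give recruitment and release separate sessions, ideally with different triggers. A larva rolls toward the side where its nociceptors are stimulated, and in your arrangement about 80% of rolls should show the facing muscles contracting into the bend. This holds for either rotation direction, so ten each way would give you only three or four views of release.

Use your present larvae on the first day to measure recruitment. Acquire at about 60 frames per second, and accept an onset only when a muscle both brightens and shortens. Do not read its disappearance into the bend as release, since neighboring muscles blur together there.

On the second day, activate the Goro command neurons if you have the stock. They can produce both views, possibly because they bypass information about stimulus location. Otherwise, allow about sixty rolls for ten relaxing views. Keep a running count, since the ratio may differ on your rig.

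Finally, average contracting and relaxing movies separately. Align each by (t − t0)/T, where t0 marks a middle segment's ventral midline being centered and T is the time until it is centered again.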